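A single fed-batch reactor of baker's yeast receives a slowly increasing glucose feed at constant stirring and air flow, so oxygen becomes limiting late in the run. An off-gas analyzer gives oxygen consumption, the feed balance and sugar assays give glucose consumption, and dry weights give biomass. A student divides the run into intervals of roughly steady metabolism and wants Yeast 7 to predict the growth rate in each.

Question 1. What must be set before growth is maximized?

For each interval, fix r_1714 and r_1992 at the negative of the specific glucose and oxygen uptake rates. Also give r_1117 bounds of (0, 0) in all intervals. This mitochondrial aspartate transport reaction lacks known support and permits a loop that inflates growth even when both uptakes are correct.

Question 2. Why would agreement early in the run fail to validate the unedited model?

The loop probably provides energy without respiration, so it matters mainly later, when the glucose-to-oxygen uptake ratio is high. Plot predicted minus measured growth against that ratio, with the reaction open and closed. Closure should improve the late intervals and hardly affect the early ones.

Question 3. If only the late predictions remain too high, should ATP maintenance be raised?

That should wait, because maintenance cannot repair a faulty network. Hold growth at its optimum in the worst interval, minimize summed absolute flux, and trace internal fluxes far exceeding substrate uptake. Check those reactions against documented protein functions, then close unsupported ones individually, recalculating every interval.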